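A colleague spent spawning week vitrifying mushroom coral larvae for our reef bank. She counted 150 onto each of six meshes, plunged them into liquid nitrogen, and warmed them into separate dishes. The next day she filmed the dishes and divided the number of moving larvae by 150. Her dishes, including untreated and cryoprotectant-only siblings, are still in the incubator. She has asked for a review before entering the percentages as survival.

Measure the swimmers against their untreated siblings before entering anything. Vitrified larvae can apparently crack into pieces that look and swim like small, normal larvae, so even with an exact starting count, one animal may be scored several times. Recovery in whole-larva equivalents could be overstated two- to threefold. A glance will miss this, since a body with a third of the volume is about 70% as long.

First rescore the videos, keeping only normally shaped bodies that travel forward. Then photograph about 100 swimmers per group, chosen without regard to size, with a stage micrometer and a flat meniscus. Fit ellipses and calculate V = (4/3)πb²c, where b and c are half the long and short axes. Compare histograms and medians, using the cryoprotectant-only group to check for shrinkage from the solution itself.

Report each percentage with the treated-to-untreated median volume ratio. If volumes have dropped markedly, label it swimmer yield, an upper bound on whole-larva survival. Evidence for splitting is limited, so her own measurements should decide the label.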